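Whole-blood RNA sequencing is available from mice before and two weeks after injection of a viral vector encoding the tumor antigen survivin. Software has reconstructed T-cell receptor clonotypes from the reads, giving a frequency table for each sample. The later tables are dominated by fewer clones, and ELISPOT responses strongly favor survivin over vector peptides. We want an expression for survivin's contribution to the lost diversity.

Receptor reads come from all sampled T cells, whatever they recognize. Any expansion therefore shifts the clonotype frequencies p that determine D = exp(−Σ p ln p). ELISPOT sees only cells releasing one cytokine to chosen stimuli, so it cannot apportion that shift.

Define L = log10(D_after/D_before) for each mouse, at equal receptor-read depth. Let B be the expected L from the vector preparation, handling and time, and let A be the further change from including survivin. Vaccinated mice give mean L ≈ B + A.

Crediting the entire decline to survivin assumes B = 0. Yet empty vector can produce a roughly tenfold fall, making B about −1 and leaving A near zero despite a real antigen response. That magnitude has slim support from one platform, so B must be measured.

Sequence empty-vector mice matched in production, dose, route and schedule. Then A ≈ mean L(vaccine) − mean L(empty), with uncertainty estimated from variation between mice.

Because different repertoires can share one D, also compare V/J usage and the summed frequency of clones above 1%, which may discriminate better.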